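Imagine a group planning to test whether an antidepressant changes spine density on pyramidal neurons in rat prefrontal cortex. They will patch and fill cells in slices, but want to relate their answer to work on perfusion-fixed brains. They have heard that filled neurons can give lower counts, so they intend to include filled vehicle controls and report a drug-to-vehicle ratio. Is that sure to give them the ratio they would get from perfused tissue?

No, although it is the right design to start with. Remember what happens in three-week-old adult-born mouse granule cells. Patch them, fill them and fix them in slices, and you count a little over half the spines per unit length that you would after perfusion. Overexpress neuroligin-1, and density rises by a similar proportion either way, while the absolute gain is about halved in the fills.

Now, a ratio cancels a preparation effect only when that effect scales both groups equally. Our group has changed the species, the neuron and the treatment. Their gap could be larger, smaller or absent, and it need not be equal in drug and vehicle animals.

So they should handle both filled groups alike, from time since slicing through marker, brightness, fill duration and fixation. They should also prepare perfused drug and vehicle groups, matched for age and dendritic region, and calculate the ratio separately there. My advice is to report the filled-cell ratio as a filled-cell result, and extend it to perfused tissue only once the two ratios agree.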